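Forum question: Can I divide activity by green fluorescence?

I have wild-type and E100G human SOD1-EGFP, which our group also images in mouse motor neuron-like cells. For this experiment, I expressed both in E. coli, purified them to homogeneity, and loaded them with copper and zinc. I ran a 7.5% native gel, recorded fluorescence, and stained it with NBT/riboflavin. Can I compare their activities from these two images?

**Best answer:** Clear bands form wherever active dismutase removes superoxide, while fluorescence comes only from tagged protein. In mouse cell lysates, endogenous SOD1 migrates close enough to SOD1-EGFP on these gels to inflate its apparent activity, which calls for tdTomato fusions. Your proteins are purified, so there is no host enzyme in the lanes. Go ahead with EGFP. At a loading where both signals are linear, divide background-subtracted clearing by the corresponding fluorescence, and express E100G relative to wild type on the same gel.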